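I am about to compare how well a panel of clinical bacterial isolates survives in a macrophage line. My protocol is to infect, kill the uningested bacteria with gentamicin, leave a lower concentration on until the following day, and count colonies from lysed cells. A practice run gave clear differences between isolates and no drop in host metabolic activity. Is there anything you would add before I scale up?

Wash the antibiotic out about two hours before harvest, then plate the entire supernatant as well as the lysate. Report the supernatant's share of the combined count beside each survival figure. With gentamicin always present, an isolate that frequently escapes alive appears efficiently killed, even when overall host metabolism is normal.

Make sure that share isn't swollen by growth. Watch each isolate for division under a microscope in your assay medium, since absorbance readings can miss the earliest rounds. If any divides within the drug-free period, make the period shorter.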